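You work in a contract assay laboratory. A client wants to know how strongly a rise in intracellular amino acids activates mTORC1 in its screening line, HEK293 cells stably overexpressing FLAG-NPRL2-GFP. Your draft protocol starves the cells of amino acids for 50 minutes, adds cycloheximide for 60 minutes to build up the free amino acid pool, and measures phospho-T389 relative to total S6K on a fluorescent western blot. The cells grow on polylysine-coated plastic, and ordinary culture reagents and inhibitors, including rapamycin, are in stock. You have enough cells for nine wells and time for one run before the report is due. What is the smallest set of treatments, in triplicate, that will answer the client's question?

Cycloheximide raises free amino acids by stopping their consumption while uptake and protein breakdown continue. That works best when there is a supply. After 50 minutes of starvation, with the medium still empty, the supply is proteolysis alone, so the rise would be of unknown size. Blocking translation for an hour also depletes short-lived proteins, including the mTORC1 inhibitor REDD1. Phospho-T389 could therefore increase for reasons other than amino acids, and the draft could not apportion the effect.

Rapamycin would not rescue that interpretation, because it would abolish the signal by either route. Nor is it needed to establish T389 as an mTORC1 readout in HEK293 cells. Restoring amino acids to the medium is the more direct stimulus: transporters refill the intracellular pool within minutes, translation remains available, and the reagents are ordinary stock.

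The cell line deserves a thought, since NPRL2 belongs to GATOR1, which restrains mTORC1 during starvation. Overexpressing one tagged subunit might alter the response, but the client wants the response of this very line, so parental cells would answer an unasked question. Polylysine helps retain cells through medium changes and is common to all wells. Total S6K should barely change over so short a treatment, and fluorescent detection suits the ratio.

The remaining issue is the comparison itself. Refeeding with complete medium could change serum and glucose along with amino acids, so the two media must otherwise match. A starved signal near background would make the fold change unstable, but the two normalised values would still show the response.

Run two treatments in triplicate, six wells, without cycloheximide. Starve all for 50 minutes, then give three fresh starvation medium and three the same medium with amino acids at normal culture concentrations for 20 minutes. Keep dialysed serum and glucose identical throughout. Report both phospho-T389/total S6K values alongside the fold change. I am confident this answers the client's question.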